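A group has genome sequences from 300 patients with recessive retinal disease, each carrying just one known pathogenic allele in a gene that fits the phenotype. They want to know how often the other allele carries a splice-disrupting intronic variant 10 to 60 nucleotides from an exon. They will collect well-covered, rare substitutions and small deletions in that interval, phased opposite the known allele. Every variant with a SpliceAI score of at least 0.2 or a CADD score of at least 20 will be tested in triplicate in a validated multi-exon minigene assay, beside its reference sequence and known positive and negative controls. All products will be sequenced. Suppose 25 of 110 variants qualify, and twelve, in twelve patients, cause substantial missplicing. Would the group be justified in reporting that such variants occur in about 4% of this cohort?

Twelve out of 300 is 4%, and I have little reason to doubt the twelve. Good coverage makes false variant calls unlikely, and phasing puts each on the relevant allele. A minigene may not reproduce every feature of retinal splicing, but a validated multi-exon assay with matched references, controls and sequenced products is good evidence of disruption. The variants also come from twelve different patients, so nobody is counted twice.

What about the 85 variants that were never tested? Reporting 4% as the frequency treats all of them as harmless, on the strength of two prediction scores. That would be reasonable if the scores caught nearly every disruptive variant in this interval. However, 10 to 60 nucleotides into an intron lies beyond the core splice sites, where prediction is easiest. It includes branchpoints, parts of polypyrimidine tracts and regulatory elements, whose sequences are variable and whose spacing a small deletion can upset. SpliceAI can miss such changes. CADD is a general measure of deleteriousness that intronic variants seldom score highly on, so a cutoff of 20 is a weak safety net.

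These patients are also unusually likely to carry a real second allele, since each already has one pathogenic variant in a gene that fits the disease. A low score is less reassuring in them than in a random person. Confirming twelve of 25 shows how often a selected variant is positive, but does not measure how many were missed. If just one in ten of the rejected variants disrupted splicing, there would be eight or nine more, bringing the frequency to nearly 7% if they occurred in different patients. One in five would bring it close to 10%. I do not know the true rate, and nothing in this design estimates it.

I think an undercount is likely, although its size is uncertain. The results would support only “at least 4%”, and to report how often these variants occur, the group should put the remaining 85 through the same assay.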